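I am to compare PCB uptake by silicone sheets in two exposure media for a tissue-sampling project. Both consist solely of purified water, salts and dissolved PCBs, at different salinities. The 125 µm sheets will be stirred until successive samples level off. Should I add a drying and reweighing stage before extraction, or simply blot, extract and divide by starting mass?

The obvious worry is incomplete equilibration, but sampling to a plateau covers that.

What gives me pause is assigning a whole extract to the polymer. A total overstates one component whenever something else collected with it contributes. In tissue homogenates that something is absorbed lipid, which brings extra PCBs. The amount differs by organ and doesn't follow fat content: limited evidence gives about 0.3% of sheet mass in brain and 0.6% in the leaner kidney. Each sheet there needs correcting by its own gain.

But that requires lipid, and these media contain none. Water and salts supply no oily phase to carry PCBs into the sheet, so reweighing would have nothing to correct. I'll take the second route: blot, extract, subtract the usual procedural blank and divide by the starting mass.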